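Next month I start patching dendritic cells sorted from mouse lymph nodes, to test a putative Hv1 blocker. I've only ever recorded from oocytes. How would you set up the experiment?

I would use whole-cell voltage clamp and establish a zinc-sensitive proton current before trying the blocker. Practice first on an Hv1-expressing line or RAW 264.7 cells, because sealing onto small cells will be your biggest adjustment.

Sort with a 100 µm nozzle into complete medium, keeping subsets separate because expression may differ. Let the cells settle on poly-L-lysine coverslips for 30 to 60 minutes and record that day, since they mature or die in culture.

For both solutions, start with about 75 mM NMDG methanesulfonate, 2 mM MgCl2 and 100 mM buffer, matched near 300 mOsm. Use MES at pH 6.0 with 1 mM EGTA inside, and HEPES at pH 7.0 with 1 mM CaCl2 outside. Keep EGTA and phosphate out of the bath because they bind zinc. Use an agar bridge and fire-polished pipettes of 4 to 7 megaohms. Sealing in ordinary Ringer's before switching solutions often helps. Aim for at least 5 gigaohms, since currents may be only tens of picoamps.

Wait five minutes after break-in. Hold at -60 mV and apply 2 second steps up to +80 mV, about 15 seconds apart. Look for slowly activating outward current, with tails reversing near -58 mV and reversal shifting with bath pH. Leak pulls the reversal of tiny tails toward zero, so don't reject cells on that alone.

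For the drug, pulse to +60 mV every 15 to 20 seconds through a stable baseline, vehicle, compound and washout, finishing with 100 µM zinc. Keep DMSO constant at 0.1% or less, and allow each concentration to reach a plateau. Recheck reversal in the drug, using the Hv1 line if necessary, because weak bases can raise internal pH and mimic block. Aim for 8 to 10 cells per condition from at least three mice, including vehicle-only recordings for rundown.

If currents are tiny or long steps kill cells, try 2 second ramps from -60 to +150 mV, which activate strongly but briefly. Subtract each sweep's linear leak, fitted below threshold (-60 to -30 mV), and read near +145 mV. Confirm identity by zinc block and a reversible threshold rise in acidic bath. Pilot this, since dendritic cells may not tolerate it, and slowed gating can resemble block.

If the currents are still too small, measure potency in the Hv1 line and confirm one concentration in sorted cells. Bone marrow-derived dendritic cells are a plentiful intermediate, and Hvcn1 knockout cells are the best control for current identity.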